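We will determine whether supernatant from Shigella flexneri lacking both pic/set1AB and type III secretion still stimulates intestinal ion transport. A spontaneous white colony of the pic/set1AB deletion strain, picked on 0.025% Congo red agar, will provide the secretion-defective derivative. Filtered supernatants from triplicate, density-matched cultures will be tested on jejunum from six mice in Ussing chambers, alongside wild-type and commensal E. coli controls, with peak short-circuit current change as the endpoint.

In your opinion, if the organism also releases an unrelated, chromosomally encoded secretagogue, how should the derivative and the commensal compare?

The chamber responds to net charge movement across the epithelium, so a secretagogue will register regardless of which genetic element encodes it. What matters is whether your derivative still releases it and whether anything else could imitate it.

A white colony may have lost the whole virulence plasmid, or suffered a deletion or regulatory mutation, so it need not be a clean secretion mutant. That would matter if you attributed the drop from wild type specifically to type III secretion. It matters little here, because all of those events leave the chromosomal gene in place. To erase the signal, the factor would have to depend strongly on the plasmid for expression or export, and nothing suggests that for an unrelated secretagogue. Plasmid loss would actually strengthen the case for a chromosomal source.

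Spent medium could also produce a current, since amino acids and any remaining sugar drive sodium-coupled absorption in jejunum. If there were no additional secretagogue, I would expect both derivative and commensal to give a similar modest response, which need not be zero. Differences in nutrient consumption could create a small gap, but related organisms at matched density in the same medium are unlikely to differ enough to imitate a substantial secretory response. Sensitivity of the excess current to serosal bumetanide or chloride replacement would settle a marginal result.

I expect the derivative to give a larger peak current change than the commensal, assuming the commensal lacks the factor. It will probably fall below wild type, to the extent that the removed factors contribute. That pattern would support activity independent of both pic/set1AB and type III secretion. PCR for a few dispersed plasmid markers would tell you how to describe the derivative, but whole-plasmid loss would not change the prediction.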